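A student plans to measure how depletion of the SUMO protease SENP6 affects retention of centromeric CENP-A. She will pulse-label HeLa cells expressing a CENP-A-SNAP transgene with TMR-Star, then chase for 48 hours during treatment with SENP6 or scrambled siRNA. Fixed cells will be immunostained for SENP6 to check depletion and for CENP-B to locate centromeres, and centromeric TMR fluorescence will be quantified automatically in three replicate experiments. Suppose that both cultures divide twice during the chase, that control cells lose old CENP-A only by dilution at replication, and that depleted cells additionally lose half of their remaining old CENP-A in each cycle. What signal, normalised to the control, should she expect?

Let's start with the labelled pool at each centromere and call it 1. CENP-A made after the pulse is dark, so we follow only old protein. In control cells, each replication shares it between two sisters, leaving 1/2 and then 1/4. In depleted cells, each cycle halves it by dilution and halves it again by extra loss, leaving 1/4 and then 1/16. Both cultures divide twice, so dilution cancels in the ratio.

Could we run out of signal? If we start with roughly a hundred to a few hundred labelled molecules per centromere, 1/16 leaves roughly five to twenty. That is dim, but measurable with sensitive imaging across many centromeres. Because we locate spots using CENP-B, which binds centromeric DNA directly, faint TMR spots still get counted. We do need local background subtraction, since a residual background equal to the control signal would turn 0.25 into about 0.63.

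We should also set knockdown speed against the chase. An siRNA often needs about a day to deplete its target, and if the first cycle escaped entirely we would get 0.5. Here, though, we are given extra loss in both cycles, so that lag does not enter our prediction.

Finally, might the tag or overexpression create a dependence on SENP6 that native CENP-A lacks? It would have to change how the protein is retained, and CENP-A-SNAP at modest levels assembles and persists at centromeres much like the native protein. Both cultures also carry the same transgene, so any general effect on stability cancels. A tag-specific dependence is unlikely, and it would not alter the arithmetic for the protein being measured.

She should expect background-subtracted centromeric TMR in depleted cells to be about 0.25 of the scrambled control, a fourfold reduction, corresponding to 6.25% versus 25% of the starting signal.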